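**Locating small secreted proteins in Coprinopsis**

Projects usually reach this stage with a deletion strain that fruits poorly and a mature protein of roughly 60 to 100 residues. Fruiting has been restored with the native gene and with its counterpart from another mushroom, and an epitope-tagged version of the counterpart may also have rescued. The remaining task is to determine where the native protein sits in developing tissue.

1. **Regard each new fusion as possibly inactive.** Shared function does not guarantee shared terminal packing or processing. An identical tag can spare one ortholog and abolish the other's activity.
2. **Build alternatives together.** Include the preferred fusion, a shorter tag, another site and a tagged ortholog, avoiding known functional residues. Extra transformants cannot repair a bad design. Preserve any working fusion.
3. **Start small.** Pick ln(0.05)/ln(1 − p) transformants per construct, rounded up, where p is the untagged rescue frequency. This gives an equally active fusion a 95% chance of rescuing at least once.
4. **Quantify fruiting before expanding.** Compare wild type, deletion and untagged complement. Correct localization is insufficient because inactive fusions can show it too.
5. **Blot for size and secretion.** Several transformants exporting intact protein without rescue indicate that the construct needs replacing.
6. **Use the functional tagged ortholog if native fusions fail.** Identify it as a surrogate, since it is a different protein.
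7. **Confirm with untagged native protein.** Blot fractions, including compartment markers and a cytosolic marker to expose rupture. Antibodies restricted to denatured protein will serve.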